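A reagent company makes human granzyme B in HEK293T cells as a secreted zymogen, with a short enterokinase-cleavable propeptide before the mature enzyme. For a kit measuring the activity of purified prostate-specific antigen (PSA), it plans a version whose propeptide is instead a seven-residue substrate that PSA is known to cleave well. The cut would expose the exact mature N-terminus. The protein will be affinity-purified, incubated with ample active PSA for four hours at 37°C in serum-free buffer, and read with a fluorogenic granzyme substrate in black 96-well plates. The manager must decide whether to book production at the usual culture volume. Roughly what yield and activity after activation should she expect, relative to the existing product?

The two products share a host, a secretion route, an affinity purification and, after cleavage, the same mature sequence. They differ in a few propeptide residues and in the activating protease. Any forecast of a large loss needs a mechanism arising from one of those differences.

What if the residues being removed do more than keep the enzyme latent? The enterokinase sequence is strongly acidic and is attached while the protein folds and is secreted. If it helps folding or keeps the junction exposed, losing it could reduce yield and activation together. Good cleavage of the PSA substrate elsewhere would not exclude that, and ample PSA could not rescue misfolded protein.

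This is only a possibility on principle. Its seriousness was found experimentally and could not be calculated. Granzyme B bearing only the PSA site tends to express poorly and give essentially no activity after four hours, whereas retaining the acidic segment ahead of the site gives a usable zymogen. The evidence covers few constructs, and the mechanism remains unresolved.

The manager should expect much lower yield and probably little or no activity, and should not book this design. Insert the PSA site between the existing propeptide and the mature enzyme instead. As that version's output is also uncertain, check its yield and PSA-dependent activity per milligram at small scale before reserving production.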